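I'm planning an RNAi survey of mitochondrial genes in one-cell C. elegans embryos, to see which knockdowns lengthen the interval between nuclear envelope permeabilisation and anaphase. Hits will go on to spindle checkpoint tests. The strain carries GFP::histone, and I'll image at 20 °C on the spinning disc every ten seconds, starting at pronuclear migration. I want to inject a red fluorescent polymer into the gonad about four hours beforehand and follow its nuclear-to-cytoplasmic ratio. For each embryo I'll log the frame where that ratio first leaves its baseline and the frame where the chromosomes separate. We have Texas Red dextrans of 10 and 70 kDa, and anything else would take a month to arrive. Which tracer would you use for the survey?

The interval starts when the tracer's nuclear-to-cytoplasmic ratio leaves baseline, so the tracer must be kept out of intact pronuclei and enter when their barrier fails. A 10 kDa dextran is small enough to pass through intact nuclear pores, and I would expect it to have largely equilibrated before the event, leaving little change to measure. A 70 kDa dextran should remain excluded, giving dark pronuclei that fill at permeabilisation.

The larger tracer might miss the very earliest loosening of the pores. However, the survey needs a consistent landmark for comparing knockdowns with controls, and first entry of 70 kDa dextran supplies one. Diffusion across a pronucleus should take seconds, while the interval to anaphase lasts minutes. Ten-second frames should therefore resolve a substantial delay.

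Four hours should allow dextran injected into the syncytial gonad to reach newly formed embryos. Loading will vary, but a ratio within each embryo largely cancels that. Texas Red separates well from GFP, and the histone signal both locates the pronuclei and marks chromosome separation. Modest spinning disc exposure should be tolerable over this short recording.

Mitochondrial knockdowns could slow envelope disassembly or other energy-dependent steps, lengthening the interval without engaging the spindle checkpoint. That affects what a hit means, and the planned checkpoint tests address it. Size exclusion itself does not directly require ATP, so I see no reason to expect general failure of the tracer in these embryos. An occasional knockdown might produce leaky pronuclei, but recording from migration should reveal that as an abnormal starting ratio. None of this justifies waiting a month for another polymer.

I would use the 70 kDa Texas Red dextran. In the first injected control embryos, I would confirm a low, stable baseline and use its noise to fix one threshold for a sustained rise. During the survey, I would flag embryos that already lack exclusion at migration rather than assign them an onset. I am confident this is the right tracer for the measurement.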